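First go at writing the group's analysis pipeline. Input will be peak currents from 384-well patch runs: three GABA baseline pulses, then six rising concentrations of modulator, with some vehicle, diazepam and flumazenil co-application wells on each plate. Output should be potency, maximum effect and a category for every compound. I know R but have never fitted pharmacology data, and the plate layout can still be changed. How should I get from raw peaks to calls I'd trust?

Normalise each well to itself, correct for drift, then fit. First, scatter at least 16 vehicle wells across each plate, match DMSO and allow four to six wells per compound.

- Reject poor seals, baselines below about 100 pA, or over 15% change between pulses two and three. Aim for EC20 GABA.
- Divide by the mean of those pulses, then by the time-matched vehicle median.
- Fit Hill curves per well with drc, fixing the baseline at 1, and summarise log EC50 and maximum across two or more days. Without a plateau, report only the observed effect.
- Call positive or negative modulation beyond three vehicle standard deviations at consecutive concentrations, noting flumazenil sensitivity. Otherwise report no net effect or inconclusive.
- Give flat or inhibitory compounds full curves with 3 µM flumazenil, normalised to GABA-plus-flumazenil controls. Label curves falling only then as "inhibition unmasked by flumazenil", since opposing actions may have cancelled.

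Fail plates where diazepam fails, and inspect every curve.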